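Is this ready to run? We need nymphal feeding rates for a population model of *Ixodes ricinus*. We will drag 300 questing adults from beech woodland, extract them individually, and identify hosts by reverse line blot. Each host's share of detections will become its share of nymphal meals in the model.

Best answer: Not yet, because you are assigning a lasting remnant to one event when two could have left it. Molecules that persist or move can turn up far from their origin. Microscopists meet this when a bright RNA spot lies well away from its gene, possibly having migrated. Your remnant is host DNA, and the model could credit larval hosts with nymphs they never fed.

Larval DNA can last through both molts and be the only host found. Label adult detections "larval or nymphal meal, stage unresolved", and retain two-host adults if controls are clean and cross-hybridization is excluded. Get nymphal inputs from nymphs collected on animals. Reports of carryover are mixed, so check it by assaying adults reared on different blood at each stage.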